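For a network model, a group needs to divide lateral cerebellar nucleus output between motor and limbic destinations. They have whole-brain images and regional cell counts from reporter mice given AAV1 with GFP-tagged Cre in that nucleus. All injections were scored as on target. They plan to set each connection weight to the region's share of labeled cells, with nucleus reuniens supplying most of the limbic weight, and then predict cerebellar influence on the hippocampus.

Start with what makes a cell countable. A little Cre switches the reporter fully on, whatever its source. Virus can also infect parabrachial neurons despite an on-target injection, probably by following the superior cerebellar peduncle. Counting each cell once, a region's total is therefore

N = C + P + O,

where C comes from the lateral nucleus, P from infected parabrachial neurons, and O from other routes.

The model needs C/ΣC, but the group would calculate N/ΣN. Because reuniens receives parabrachial input, P could supply its entire weight. Averaging mice cannot cancel P, which is never negative and can recur with each injection.

Since N cannot separate these terms, the source must be examined. Compare nuclear GFP across the ipsilateral parabrachial nucleus with the injection core and ventrolateral thalamus under matched imaging. Core-level brightness suggests direct infection. Remove animals with substantial infection or robust parabrachial output labeling, recognizing that no cutoff has been validated.

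In the remainder, plot reuniens counts against residual infection. Until retrograde tracing confirms the connection, run the model with and without it, and treat predictions that require it as unresolved.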